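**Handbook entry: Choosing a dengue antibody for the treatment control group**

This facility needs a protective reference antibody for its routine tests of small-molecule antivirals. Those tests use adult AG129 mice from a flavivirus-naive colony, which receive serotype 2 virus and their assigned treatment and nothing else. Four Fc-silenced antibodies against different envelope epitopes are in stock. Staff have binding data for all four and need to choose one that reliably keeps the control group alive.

The usual approach is to rank by neutralization and confirm protection against virus alone, which can mislead when the antibody must treat enhanced disease. There it appears to compete with existing antibodies, so the source of the immune serum can change the winner, and selection should include human sera. Our animals, however, are naive and receive no immune serum. There is no enhancer to compete with, and the usual approach is right.

1. **Check each stock's concentration and integrity.** Degraded or aggregated material can make a good antibody look weak.
2. **Measure neutralization against the facility's challenge strain.** Run replicate dilution series with virus-only and uninfected wells, because potency against another strain may not carry over.
3. **Calculate the concentration giving 50% neutralization.** Percent neutralization is 100 × (1 − infection with antibody ÷ infection without antibody), after background subtraction. Fitting the whole curve is more dependable than comparing one dilution.
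4. **Take the strongest neutralizers into the approved virus-only model.** Match the route and treatment schedule of the antiviral tests, since the reference must work under those conditions. Randomize animals to limit cage and weight effects.
5. **Include a nonbinding Fc-silenced control.** These animals should reach the predefined humane endpoints. If they do not, survival in the other groups cannot be credited to treatment.
6. **Record weight, clinical score and survival with group identities concealed.** Blinding keeps expectations from influencing endpoint decisions.
7. **Choose an antibody that protects consistently.** Several may do so, because virus-only challenge often separates candidates poorly. That is acceptable for a positive control, and supply or cost can break the tie.
8. **Document the lot, dose and intended use.** This qualifies the antibody for unenhanced infection in these mice. Human-serum testing would not improve that decision, but the choice should be revisited if a later project introduces immune serum.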